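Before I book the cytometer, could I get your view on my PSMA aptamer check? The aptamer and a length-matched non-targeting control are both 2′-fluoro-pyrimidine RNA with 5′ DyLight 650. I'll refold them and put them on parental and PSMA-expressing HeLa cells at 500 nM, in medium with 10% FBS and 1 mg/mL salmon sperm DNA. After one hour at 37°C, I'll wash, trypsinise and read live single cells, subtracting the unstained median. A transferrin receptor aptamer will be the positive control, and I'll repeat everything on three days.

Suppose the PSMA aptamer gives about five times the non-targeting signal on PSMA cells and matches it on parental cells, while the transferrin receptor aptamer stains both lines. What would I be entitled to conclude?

Flow staining was developed largely with antibodies, and it assumes that the probe stays intact, keeps its dye and sticks little to anything but its target. An RNA probe in warm serum needs checking against those assumptions.

Unmodified RNA would degrade quickly in 10% FBS. However, the dominant serum ribonucleases need the 2′-hydroxyl of pyrimidines, which the fluoro substitution removes, so such aptamers generally last for hours. For fragments to explain the result, they would also have to accumulate fivefold only from the PSMA sequence and only in PSMA-expressing cells. Modest degradation over one hour would more likely reduce the contrast.

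Oligonucleotides are also polyanions, and at 500 nM can enter cells nonspecifically. Here, salmon sperm DNA competes for that uptake, live gating removes sticky dead cells, and the matched control measures the remainder. Equal signals on parental cells argue against a generally sticky aptamer, while transferrin receptor staining shows that those cells can take up a targeted one.

Finally, trypsin may remove surface-bound probe. That would lower the specific signal without creating it, and the remainder is probably largely internal, although complete stripping is not guaranteed.

The result would support the conclusion that the aptamer recognises these cells in a sequence-specific, PSMA-dependent way in serum-containing medium, giving about five times the control signal at 500 nM. Internalisation is likely, but quantifying it would need validated surface stripping or imaging, and affinity would need a titration. The experiment is suitable to book as planned.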